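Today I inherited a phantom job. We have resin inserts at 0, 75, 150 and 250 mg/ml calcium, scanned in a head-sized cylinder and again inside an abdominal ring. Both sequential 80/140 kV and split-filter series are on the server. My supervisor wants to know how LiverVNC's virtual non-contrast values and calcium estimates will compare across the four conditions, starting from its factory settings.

A rushed answer would say that larger phantoms always lower the dual-energy ratio, and could get the bias backwards. Sequential ratios can climb while split-filter ratios drop, so I'll first fit low-energy against high-energy HU for all four conditions. The default correction applies iodine's larger size shift to calcium. With the ring on, I therefore expect bright sequential inserts and concentrations roughly a fifth short, while split-filter inserts may pin at either extreme. I'll rerun with that correction off and each condition's own slope, checking against the blank.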